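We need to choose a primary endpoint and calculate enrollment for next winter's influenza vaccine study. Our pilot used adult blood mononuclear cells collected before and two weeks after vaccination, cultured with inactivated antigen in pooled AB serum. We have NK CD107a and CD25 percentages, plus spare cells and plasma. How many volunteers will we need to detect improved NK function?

Enrollment scales with 1/Δ², so first derive what your change, Δ, contains.

Let R(cells, medium) be percent positive with antigen minus its matched control. Vaccination can alter both inputs, but your pilot fixed the second. The pool's anti-influenza IgG already drives CD107a and CD25, leaving Δ small and enrollment inflated. CD25 also depends on type I interferon, but not detectably on IL-2, so it poorly reflects T cell help.

Vary each input separately:

1. Antibody Δ = R(baseline cells, post-vaccination plasma) − R(baseline cells, pre-vaccination plasma). Use CD107a and each donor's own plasma, separating vaccine types. Intramuscular vaccination can make this positive, although decreases also occur.
2. Cellular Δ = R(two-week cells, serum) − R(baseline cells, serum). Use IFN-γ, which depends on IL-2 and survives IgG removal. Compare intact and protein G-depleted portions of one lot, stratifying by cytomegalovirus status because seropositive donors gain little.

For 80% power at two-sided 5% significance, each stratum needs roughly 8 × (SD of paired differences/Δ)² donors. Findings differ between laboratories, so establish both effects with your spare samples before committing.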